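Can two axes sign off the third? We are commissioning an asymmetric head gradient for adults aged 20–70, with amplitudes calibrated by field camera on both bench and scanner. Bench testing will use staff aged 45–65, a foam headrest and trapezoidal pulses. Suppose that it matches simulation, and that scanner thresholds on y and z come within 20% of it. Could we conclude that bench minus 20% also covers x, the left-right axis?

Most people would first suspect mismatched amplitude scales, but your field camera takes care of that. The weak step is letting two measurements vouch for a third that acts on a different site. Agreement shows only that those two tolerate the change of conditions. Something more sensitive to that change can shift much further without their revealing it.

In this kind of coil, y and z mainly stimulate the shoulders and chest, while x stimulates the nose and forehead. Your staff leave out young adults, and foam leaves depth unknown, probably with a footward error because shoulders prevent the opposite one. You could thus approve an x limit that many younger participants would feel. A matching simulation offers no protection.

So no, x needs its own measurement. Its scanner threshold can be a third or more below the bench value, about twice the drop elsewhere. It rises most strongly with age, and by about 20 mT/m per centimeter footward. Those sizes come from one coil, and how much of the gap each factor explains is unresolved.

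Test x in the scanner in 20–30 people spanning 20–70. Use your real RF coil at deepest insertion, and read the glabella's offset from localizers. Find first sensation at several rise times, then fit a logistic model with age and offset, keeping those who felt nothing. Set limits for the youngest participants at full depth, remembering that half feel stimulation at the median.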